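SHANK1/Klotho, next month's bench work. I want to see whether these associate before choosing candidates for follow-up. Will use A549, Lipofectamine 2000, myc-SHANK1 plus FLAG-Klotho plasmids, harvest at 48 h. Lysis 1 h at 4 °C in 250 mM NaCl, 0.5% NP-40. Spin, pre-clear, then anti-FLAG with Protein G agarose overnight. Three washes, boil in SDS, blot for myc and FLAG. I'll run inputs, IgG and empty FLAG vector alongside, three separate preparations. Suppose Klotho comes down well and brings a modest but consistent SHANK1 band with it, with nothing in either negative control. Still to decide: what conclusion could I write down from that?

My first thought is that both proteins will be far above their natural levels, which could drive a weak interaction that normally hardly happens. The empty vector and IgG controls would exclude SHANK1 sticking to beads or antibody, but wouldn't address abundance. How much does that matter? It would matter a lot if I claimed an endogenous complex, but I'm only choosing candidates. Overexpressed proteins don't automatically come down together, and persistence through 250 mM NaCl, detergent and three washes is reasonable evidence of association. A modest band is unsurprising for a large scaffold that may be only partly extracted.

I also need to consider where they would meet. Full-length Klotho is mostly luminal or extracellular, with a very short cytoplasmic tail, while SHANK1 is cytosolic. They could associate through that tail or a bridging protein, or they could first meet during the overnight incubation. That last possibility is realistic, and I could check it during follow-up by mixing lysates from separately transfected cells. An equally strong band after mixing would show that the association can form in the tube, although it wouldn't exclude one in cells. Either outcome leaves the co-precipitation itself intact, so this limits my wording without spoiling the screen.

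I would run the experiment as planned and, given that result, write: "Myc-SHANK1 reproducibly co-immunoprecipitated with FLAG-Klotho from lysates of co-transfected A549 cells and was undetectable in IgG and empty-vector controls, supporting an association under these overexpression conditions." That is enough to put SHANK1 on my follow-up list. Direct binding and association in intact cells at natural levels would remain open, and I would pursue them next, starting with the mixing test and an endogenous co-IP in cells that express enough of both proteins.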